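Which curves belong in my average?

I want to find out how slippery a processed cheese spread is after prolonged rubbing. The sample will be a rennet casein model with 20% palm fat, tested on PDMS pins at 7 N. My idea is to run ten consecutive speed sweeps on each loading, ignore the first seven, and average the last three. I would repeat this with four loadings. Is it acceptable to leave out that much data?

Yes, because the final sweeps measure the state that you are asking about.

Leaving out early sweeps is a mistake when someone wants the friction of an intact spread. In full-fat casein models like yours, the boundary peak gets lower and narrower after the first sweep, so that job calls for averaging the first sweeps of fresh aliquots. You want the friction after prolonged rubbing, and including the first sweep would pull your peak towards that of the unworked product. This holds whatever causes the change, so you do not need to decide whether fat droplets or the protein gel are responsible.

Start each loading with fresh spread on clean, conditioned pins, and give every one the same ten sweeps. At each speed, average sweeps eight, nine and ten within the loading. Then calculate the mean and standard deviation of those four curves, counting each loading as one replicate.

State the load, speed range and number of preceding sweeps, and report your average as the friction of the spread after that rubbing treatment.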